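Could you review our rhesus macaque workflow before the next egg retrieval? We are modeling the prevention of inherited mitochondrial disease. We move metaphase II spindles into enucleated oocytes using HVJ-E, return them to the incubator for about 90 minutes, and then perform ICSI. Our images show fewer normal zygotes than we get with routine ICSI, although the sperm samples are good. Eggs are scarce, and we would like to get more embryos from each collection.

The 90 minutes between fusion and sperm entry stand out. In mice, spindle handling can activate eggs despite the use of HVJ-E, so meiosis may move on during such a wait. Reversing the order can restore fertilization to around routine ICSI levels. Support comes from mice and is inconsistent across labs, so you need to test it in macaques.

Start by staining a few spare reconstructed eggs for tubulin and DNA when you would normally inject. Anaphase figures that are absent from untouched eggs would point to early activation.

Next, divide each retrieval among your current workflow, ICSI alone, and injection first, keeping egg age equal. In the last group, inject away from the intact recipient's spindle and proceed directly to cytochalasin B, spindle exchange, rapid fusion, and thorough washing. The mouse dose, 2.5 µM for 5–10 minutes, is only a starting point. Handle very few eggs at once, because the sperm starts activation.

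Compare the fractions showing two pronuclei and a second polar body, accumulating results over several retrievals before changing your routine.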